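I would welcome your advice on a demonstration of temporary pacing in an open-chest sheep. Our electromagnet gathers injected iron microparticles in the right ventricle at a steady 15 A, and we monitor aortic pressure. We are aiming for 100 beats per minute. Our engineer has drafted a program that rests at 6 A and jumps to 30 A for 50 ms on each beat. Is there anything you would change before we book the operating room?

Replace the 6 A resting level with zero. Once collection is complete, deliver your 30 A square pulse for 50 ms and leave the field fully off for the remaining 550 ms, checking for residual magnetism in the core.

The draft would conserve iron but probably pace very little. Particles seem to excite the heart by slackening and then hitting the wall, which a continuous pull or too brief a pause prevents. Tolerate losing some downstream. These settings are unproven in sheep, so confirm that aortic pressure follows each pulse.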